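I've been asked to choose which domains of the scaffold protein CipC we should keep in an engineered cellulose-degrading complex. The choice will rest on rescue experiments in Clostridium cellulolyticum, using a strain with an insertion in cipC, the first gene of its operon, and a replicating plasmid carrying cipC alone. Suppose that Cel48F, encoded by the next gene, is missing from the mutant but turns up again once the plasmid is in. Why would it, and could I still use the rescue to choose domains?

This does happen. With one cipC insertion and one plasmid, supplying cipC alone brings back Cel48F. In practice it can affect every clone from independent transformations, so picking more colonies won't help me.

The reason is unsettled. The plasmid might recombine with the chromosome and restart the operon, or CipC might stabilise traces of Cel48F that the mutant still makes. Neither idea has been tested. The second could leave the locus and RNA unchanged, so I need to measure protein.

My worry is that I could credit a domain with work that Cel48F is doing. I'll immunoblot equal loads of the wild-type, mutant, empty-vector and complemented cultures used in the cellulose assay, including supernatants. If Cel48F returns, the rescue is confounded, although the blot won't tell me how it returned.

I'd then want an equally polar allele that keeps the relevant CipC function. Normal behaviour in that strain would argue against downstream loss alone explaining the defect. I'll choose domains from a confounded rescue only once I have independent support like that.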